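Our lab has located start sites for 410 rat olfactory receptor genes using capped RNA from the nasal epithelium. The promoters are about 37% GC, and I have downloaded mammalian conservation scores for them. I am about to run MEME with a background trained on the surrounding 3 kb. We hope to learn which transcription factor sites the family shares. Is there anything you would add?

Add a second run whose only difference is a background trained on all rat promoters. Homeodomain sites are short and AT-rich, so your local model may find them unsurprising even when they are functional. The more GC-rich genome-wide model can bring them out. Keep the local run too, as generic backgrounds can miss other motifs.

Drop recent gene duplicates, search 200 and then 500 bases upstream, and pool both runs' candidates with those from Weeder. Masking the leading motif may reveal weaker ones, but do not count on it to rescue the local search.

Now scan for the pooled motifs and rule out composition. Compare counts with 10,000 shuffles that preserve dinucleotides. Test proximal counts against an equal window immediately upstream with a one-sided binomial test at 0.5. Test conservation within sites against the rest of the promoter with a one-sided rank-sum test.

Adjust for motif number and favor those passing everything, but inspect position plots, since a sharply placed TATA box can fail the window test. Distrust negative results if the known O/E and homeodomain sites are absent.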